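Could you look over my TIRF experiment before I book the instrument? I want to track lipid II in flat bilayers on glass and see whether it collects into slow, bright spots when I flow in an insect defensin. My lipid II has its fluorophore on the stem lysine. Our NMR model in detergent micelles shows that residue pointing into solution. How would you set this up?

Change the probe first. Click your dye onto omega-azido lipid II, so that it sits at the tail's far end and the headgroup stays native. Micelles can misrepresent the interface, and if your defensin engages the stem in bilayers, a lysine dye could suppress clustering under any microscope. Record spots before and after adding defensin. Then confirm by atomic force microscopy with 1 mol% unlabelled lipid II, including bilayers without it. Keep that check, because evidence on dye placement comes from just one ligand, and tail labels may interfere too.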